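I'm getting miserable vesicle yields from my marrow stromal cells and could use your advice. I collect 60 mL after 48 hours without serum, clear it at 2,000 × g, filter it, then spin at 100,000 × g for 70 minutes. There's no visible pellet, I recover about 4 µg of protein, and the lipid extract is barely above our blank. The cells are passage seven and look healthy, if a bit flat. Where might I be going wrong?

You may simply have too little starting material, since 4 µg from 60 mL is plausible for these cells and an invisible pellet is normal. Flattening at passage seven also suggests slowing growth, so try passage three to five, 70 to 80% confluence, and 200 to 300 mL pooled.

Next I'd suspect handling losses. Mark the pellet position, pipette off the supernatant, and soak that spot in 50 to 100 µL PBS for 30 minutes before resuspending. Use a prerinsed PES filter, 0.45 µm if larger vesicles are acceptable, and extend the spin to two hours.

Particle counts before filtration, after filtration and in the pellet will distinguish low production from loss. If recovery stays poor, try 100 kDa ultrafiltration followed by size exclusion. Extracting in glass should lower your lipid blank.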